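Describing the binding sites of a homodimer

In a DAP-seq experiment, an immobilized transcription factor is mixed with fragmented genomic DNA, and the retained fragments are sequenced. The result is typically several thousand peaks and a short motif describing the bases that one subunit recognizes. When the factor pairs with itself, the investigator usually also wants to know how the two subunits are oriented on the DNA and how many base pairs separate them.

Half-sites packed within about one base pair of each other need not both resemble the monomer motif. One may favor quite different bases. Counting pairs of consensus matches therefore works for separated halves but can overlook a compact site, even when it is the most abundant dimeric form. Tolerating a mismatch is unlikely to bridge the difference.

Before declaring a compact arrangement absent, learn its motif as a single unit. Peaks alone undersample long motifs, so perform high-throughput SELEX with full-length protein and long random inserts. Construct matrices from enriched seeds and their single-mismatch neighbors, imposing the monomer pattern on neither half.

Next, scan the peaks, initially at p = 0.00001, and calculate enrichment as peak hits divided by shuffled-peak hits. Replace the informative bases in the matrix's divergent half and scan again. A severalfold decline indicates that this half matters, whereas little change suggests that the familiar half carries the signal. Confirm dimer binding by gel shift alongside a single-site probe.

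Support comes from plant MYBs, and thoroughly validated drastic changes are scarce. Examine each protein individually, and rely on pair counts where the learned halves match the monomer.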